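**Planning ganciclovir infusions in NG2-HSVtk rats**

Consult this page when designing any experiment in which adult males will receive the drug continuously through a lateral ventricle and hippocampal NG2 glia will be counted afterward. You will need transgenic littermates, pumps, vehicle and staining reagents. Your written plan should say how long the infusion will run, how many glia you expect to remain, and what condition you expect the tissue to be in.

1. Use 10 mg/ml at 1 μl/h for two days when you need near-complete ablation. In these rats, this takes out more than 99% of hippocampal NG2 glia.
2. Do not scale your expectation to baseline proliferation. Ganciclovir chiefly kills dividing cells, but the resting figure of under 1% places no ceiling on division after losses begin. Replacement division is the probable reason that depletion runs so fast.
3. Allow for injury beyond the glia. Inflammatory cytokine expression increases within a day, and by the second, around three quarters of hippocampal neurons are damaged or lost, with large variation.
4. Include a two-day vehicle group of transgenic littermates. Different labs get different results, so you must establish the depletion in your own hands.
5. Measure density in the target region of the infused hemisphere, where loss is stronger. Accept only cells with both NG2 and Olig2, as NG2 by itself also picks up pericytes.
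6. Calculate percent loss as 100 × (vehicle density − treated density) / vehicle density, and use that value to plan subsequent cohorts.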